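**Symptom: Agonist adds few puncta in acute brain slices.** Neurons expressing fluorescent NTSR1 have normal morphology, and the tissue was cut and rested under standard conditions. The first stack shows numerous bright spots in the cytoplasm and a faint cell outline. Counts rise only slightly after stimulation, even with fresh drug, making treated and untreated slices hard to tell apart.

Recover and hold slices in 1 μM SR48692, and remove this reversible antagonist only at imaging. Transfer each slice to warm, drug-free ACSF, capture the starting stack, then apply 10 μM PD149163 and take stacks every quarter of an hour for an hour. Do not omit the blocker for fear of carryover, since this much agonist still gives a clear response.

The likely culprit is peptide released during cutting, which internalizes receptors even in healthy tissue. Fresh agonist cannot restore a surface pool that is already depleted. This explanation is inferred and the improvement is unquantified, so confirm it against slices recovered without the blocker.

Some initial puncta will remain, so score each slice against itself. Within 15–30 minutes, counts should diverge from those in untreated slices and slices left in antagonist, both of which should be flat or slightly falling. Extend the washout if outlines are crisp but the response lags.

Residual blocker may bias potency, onset or low-dose measurements. For any other receptor, validate the remedy afresh.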